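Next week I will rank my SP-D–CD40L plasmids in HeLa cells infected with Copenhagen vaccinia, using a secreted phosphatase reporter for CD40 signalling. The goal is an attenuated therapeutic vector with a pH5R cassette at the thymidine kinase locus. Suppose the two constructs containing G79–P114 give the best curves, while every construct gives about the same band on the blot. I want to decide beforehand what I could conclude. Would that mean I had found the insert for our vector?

I need to build the collagen-free linker virus alongside the screen winner before choosing an insert. G79–P114 is the 12-repeat collagen segment, and in this vector and cell line its lead reverses. The collagen designs are more active after transfection, but as recombinants they yield less protein and give much less active supernatant than the linker design.

My supposed curves would therefore mean that the proteins activate CD40, and that I should favour them for protein made by infection and transfection. The matching bands would describe expression from plasmids only. Taking my top two forward would not help either, as both carry the same segment.

First, I will assemble the other insert from a signal peptide, human SP-D A21–S45, SP-D D223–E252, a glycine–serine linker of twelve residues and the CD40L ectodomain, in that order. It gets the same promoter and locus as the winner. This avoids the yield problem, although it does nothing to cure it in the collagen constructs.

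Next, with both viruses titred, I will seed HeLa cells identically and infect at a multiplicity of infection (MOI) of 0.1. At 48 hours I will run supernatant dilutions on the reporter and blot equal volumes. I must compare activity per volume, because normalizing to fusion protein would hide the shortfall I care about.

The cause of that shortfall is unsettled: collagen domains may be made poorly in viral factories, or the viruses may grow or spread less well. To separate production from growth, I will run both at MOI 0.1 and 1 beside a matched plasmid screen and measure virus yield. Less protein at both MOIs with equal virus yield would point to production, though not specifically to factories. Reversal only at 0.1, or with lower virus yield, would point to dose or spread.

I will budget for two recombinants now and keep the one with the more active supernatant.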